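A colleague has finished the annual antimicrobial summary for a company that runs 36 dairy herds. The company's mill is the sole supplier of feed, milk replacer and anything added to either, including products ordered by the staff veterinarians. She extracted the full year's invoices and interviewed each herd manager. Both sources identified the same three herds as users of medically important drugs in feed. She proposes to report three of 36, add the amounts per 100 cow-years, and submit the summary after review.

Most people would begin with mill invoices and confirm them with the managers, just as she did, and here that is the right choice.

It goes wrong where veterinarians sell premixes straight to farms. Those products leave no trace at the mill and may be left out of interviews, so two matching sources can miss the same herds. One then needs veterinary prescriptions and sales before accepting the count. In this company, even products ordered by the veterinarians come from the mill, so an outbreak treatment is invoiced like any other delivery. Her count stands, and she can finish as planned.

1. She should list each medicated delivery by herd, date, drug, concentration and quantity, keeping medically important drugs apart from ionophores.

2. She should count each herd with a purchase or reported use once. This gives three of 36, or about 8%.

3. She should convert deliveries to grams of drug by taking kilograms of feed × concentration in mg/kg ÷ 1000.

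4. Where a manager gave no feed quantity, she can use animals × treatment days × daily intake. Suitable daily defaults are 2% of body weight for total dry matter, 2 kg for calf feed, and 15 g of replacer powder per kilogram of body weight. She should confirm the days actually treated, and whether head counts mean animals present or raised over the year.

5. She should prorate amounts to the reporting year, divide by cow-years across all 36 herds and multiply by 100.

6. She can compare invoiced and reported amounts with Lin's concordance coefficient and Bland–Altman plots, treating medically important drugs separately. With only three users, that comparison will be imprecise.

The summary should mention that the mill is the only supplier and that invoices measure purchases, which do not prove administration. I recommend submitting it without a further search for records.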